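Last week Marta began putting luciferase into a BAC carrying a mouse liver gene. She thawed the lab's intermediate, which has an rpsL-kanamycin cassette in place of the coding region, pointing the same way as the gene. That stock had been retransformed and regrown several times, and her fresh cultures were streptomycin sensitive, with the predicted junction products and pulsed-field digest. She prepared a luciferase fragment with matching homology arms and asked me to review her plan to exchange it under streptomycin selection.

Her plan is sound. The direction of a temporary cassette matters when it prevents recovery of a stable BAC intermediate, as at human transthyretin, where the cassette should oppose the gene. At an untested locus, that is a reason to build both versions. Marta, however, already has an intermediate that stays intact through retransformation and regrowth, so reversing it would gain her nothing. She should restore the recombineering functions, exchange the cassette for luciferase in the gene's direction, and retransform. A repeat digest and sequencing of the insert and junctions will finish the job.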